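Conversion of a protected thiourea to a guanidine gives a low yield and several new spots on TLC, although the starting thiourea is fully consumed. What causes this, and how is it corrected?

Usually the thiourea is activated successfully, but the resulting carbodiimide reacts with something else before the amine captures it. LC-MS of the crude mixture distinguishes the main causes, listed here with the likeliest first.

1. Water gives the urea, 16 Da below the thiourea. Dry the solvent and amine, and work under nitrogen.
2. A hindered, weakly nucleophilic or protonated amine leaves carbodiimide, 34 Da below the thiourea, which can cyclise, oligomerise or hydrolyse on workup. Use 1.2 to 1.5 equivalents of free amine at 0.1 to 0.2 M, and allow longer.
3. Protecting groups are lost, giving peaks 222 Da below the product for Fmoc or 100 Da for Boc. Use DIPEA and shorter exposure for Fmoc, and avoid acid and heat for Boc.
4. Excess or rapidly added oxidant, such as iodine, causes oxidative side reactions. Add about 1.1 equivalents slowly at 0 °C, with the amine and base already present.

If you are coupling an Fmoc-thiourea to a secondary amine with iodine and tetramethylpiperidine, the base itself can trap the carbodiimide, giving a peak 107 Da above the thiourea. Replace it with a large excess of N-ethylmorpholine.

If the crude LC-MS is clean, suspect the silica, on which guanidines can streak or decompose. A two-dimensional TLC reveals decomposition as spots off the diagonal, and a short plug or reversed-phase purification limits it.

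Should the yield stay low, change the activator to EDC hydrochloride (1.5 equivalents) with DIPEA in DCM. Mukaiyama's reagent is another good option for bis-Boc thioureas.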